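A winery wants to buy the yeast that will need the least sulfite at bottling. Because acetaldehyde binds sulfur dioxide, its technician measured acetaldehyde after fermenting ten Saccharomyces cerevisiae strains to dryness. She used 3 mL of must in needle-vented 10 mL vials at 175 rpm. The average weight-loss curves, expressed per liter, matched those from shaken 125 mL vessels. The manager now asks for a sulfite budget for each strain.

**Can these values support the budget?**

They cannot. Shaking 3 mL inflates acetaldehyde and acetic acid far beyond wine concentrations despite matching curves, so sulfite needs would be overstated.

**Would increasing the fill suffice?**

No. Shaken 5 mL vials tend to give reduced acetic acid and still replicate less well than unshaken ones. She should repeat with 5 mL unshaken, the most repeatable option tested.

**What should she verify first?**

Results differ among laboratories, so she should compare replicate scatter with and without shaking, and look for acetaldehyde around 20–80 mg/L.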